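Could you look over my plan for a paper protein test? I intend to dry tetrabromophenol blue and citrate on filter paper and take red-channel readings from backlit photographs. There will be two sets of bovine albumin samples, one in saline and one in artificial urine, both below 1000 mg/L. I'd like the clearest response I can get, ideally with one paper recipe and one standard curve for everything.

Your artificial urine brings its own buffer and your saline does not, so the two sets need different conditions.

For saline, deposit 5–10 mM dye and 250 mM citrate separately, with the citrate at pH 4. The calibration will be two to three times steeper than at the conventional pH 3, with a slightly poorer linear fit.

Artificial urine reads falsely high on that same paper. For those samples, either stay at pH 3 or use 500 mM citrate at pH 4. Both restore a saline-like slope. Go no stronger, because linearity declines, and don't move the saline set to 500 mM, since extra buffer flattens its response.

A matching slope does not guarantee correct concentrations. Errors can still reach about 40% with 500 mM citrate, and accuracy at pH 3 is unproven. Make both papers, calibrate each, and read artificial urine spiked with known amounts of albumin. Use the pH 4 paper if its errors are tolerable for your purpose. Otherwise, use pH 3 provided it recovers the spikes acceptably.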